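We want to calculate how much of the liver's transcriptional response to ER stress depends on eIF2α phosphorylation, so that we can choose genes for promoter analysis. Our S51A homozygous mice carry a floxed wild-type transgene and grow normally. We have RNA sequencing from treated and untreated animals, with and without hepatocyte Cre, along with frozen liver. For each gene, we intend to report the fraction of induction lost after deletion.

These read counts come from cells in which transgenic wild-type protein competes with endogenous mutant protein. Set the mutant amount to 1. If total protein is R times that in animals without the transgene, the wild-type share is (R − 1)/R, assuming the mutant amount is unchanged. An R of 1.25 would mean only 20%, however abundant the mRNA. A share that supports growth may be inadequate under stress.

Now call a gene's normal induction H, its induction in rescued homozygotes T, and its induction after deletion D. You want 1 − D/H, but your comparison gives 1 − D/T. If T were half of H and D a quarter, you would report 50% dependence when the answer was 75%, and might discard a real target.

Therefore, measure H in Cre-negative heterozygous carrier littermates, and report T separately. First pilot both genotypes, with and without Cre, over the full duration with humane endpoints. Collect RNA before any group deteriorates.

The evidence is narrow, and no protective share is known. Substitute T for H only if phosphorylation, CHOP induction, injury, and survival all match.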